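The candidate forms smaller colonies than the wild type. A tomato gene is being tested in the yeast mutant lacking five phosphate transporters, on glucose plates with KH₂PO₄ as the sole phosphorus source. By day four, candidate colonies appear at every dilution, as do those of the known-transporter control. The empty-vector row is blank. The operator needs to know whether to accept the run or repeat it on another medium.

Accept the run and score it as complementation. A change of medium is warranted when a candidate resembles the empty vector, because a weak transporter may be unable to cover the cell's full phosphorus needs. Parallel plates containing 1 mM glycerol-3-phosphate can then reveal its contribution. Here, colonies across the whole dilution series show that phosphate alone suffices, so those plates are not needed. Smaller colonies are unsurprising beside a wild type that retains all five transporters. Photograph the plate, record the advantage over the empty vector, and continue with routine confirmation.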